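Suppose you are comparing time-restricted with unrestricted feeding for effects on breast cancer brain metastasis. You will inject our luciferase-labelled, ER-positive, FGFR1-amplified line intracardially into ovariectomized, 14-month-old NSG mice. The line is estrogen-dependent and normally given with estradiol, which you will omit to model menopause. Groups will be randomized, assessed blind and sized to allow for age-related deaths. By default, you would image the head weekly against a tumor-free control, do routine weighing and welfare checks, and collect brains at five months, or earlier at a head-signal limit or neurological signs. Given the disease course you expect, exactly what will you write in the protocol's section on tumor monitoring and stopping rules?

The expected course follows from the route. Left-ventricular injection distributes cells throughout the arterial circulation, so only a minority reach the brain, while others lodge in bone, adrenals, liver and elsewhere. Head imaging is adequate only if those deposits stay quiet for five months.

Omitting estradiol might keep them quiet, and should at least slow them. However, the experiment itself assumes that some cells will grow without it, and nothing stated confines that ability to the brain. FGFR1 amplification favors escape from estrogen dependence, marrow supplies FGF ligands, and NSG mice offer little immune restraint. Slow brain growth also keeps animals on study longer, giving other lesions time to develop.

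Routine checks would catch such disease late. A painful femoral lesion can precede weight loss, and weight is already confounded by age, ovariectomy and feeding schedule. Randomization and blinding would not prevent cancer deaths from being recorded as age-related, which could distort the brain comparison if diet affects extracranial growth.

How often this line will escape is unknown, but the risk of serious disease beneath an acceptable head signal is substantial enough to change the default. With thresholds subject to veterinary agreement, the section should read:

“Slow, variable metastasis is expected and may be predominantly extracranial. Mice will undergo weekly whole-body bioluminescence imaging, dorsal and ventral, against a tumor-free control, with head and body quantified separately. Welfare will be checked daily. Weight, body condition, gait and abdominal distension will be recorded twice weekly at a fixed point in the feeding cycle.

“Mice will be euthanized at five months, or earlier upon reaching either the head or extracranial signal limit, both fixed before injection. Regardless of signal, euthanasia is required for neurological signs, hindlimb weakness, persistent lameness, suspected fracture, labored breathing, marked abdominal distension, inability to eat or drink, an ulcerated or 15 mm mass, body condition of 2/5 or less, or 20% weight loss from the diet-adapted baseline. Brains will be collected at every exit, with the time and cause recorded.”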